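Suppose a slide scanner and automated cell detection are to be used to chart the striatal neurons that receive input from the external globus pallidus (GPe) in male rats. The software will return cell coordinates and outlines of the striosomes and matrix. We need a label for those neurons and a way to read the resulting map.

A hasty tally would report a matrix preference even for uniform labeling, because matrix occupies most of the scan. Since count equals density times area, compute M = matrix density / (matrix density + striosome density), using mu-opioid receptor outlines.

Neurons projecting to GPe are equally dense in both compartments, so unselective backward transport gives M near one half. GPe boutons are roughly fivefold denser in matrix, so labeling that tracks them gives M well above that. AAV1-Flpo in GPe, with a Flp-dependent striatal reporter, gives M near one. Dismissing it as a copy of the reverse projection therefore wastes a useful label. Forward synaptic spread is the probable cause, although matrix-selective retrograde uptake would yield the same number.

Inject 7 × 10^12 vg/mL, add the reporter a week later, and wait over two weeks. Because laboratories get differing results, first scan anterogradely labeled boutons and FluoroGold tracing from separate rats, plus Flpo-free controls carrying an additional constitutive reporter. If M sides with the boutons, without leak or regional bias, chart the cells as putative recipients.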